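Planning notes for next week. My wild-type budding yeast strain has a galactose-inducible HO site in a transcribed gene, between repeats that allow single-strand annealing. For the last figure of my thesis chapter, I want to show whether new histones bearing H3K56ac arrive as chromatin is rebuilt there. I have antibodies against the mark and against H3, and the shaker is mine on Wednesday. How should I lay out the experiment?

A single untreated time course would mislead me. H3 would leave and return, but H3K56ac per H3 would not rise, because sirtuin deacetylation stops the mark from accumulating. So I need to split the culture and give one half 25 mM nicotinamide.

Timing matters too. The rise is transient even with the drug, so a final harvest could miss it. I'll sample both flasks before galactose, then at short intervals right through repair.

Each sample gets both IPs, read at 0.6 kb from the cut and at uncut SMC2. For each locus I'll calculate (H3K56ac IP/input)/(H3 IP/input) and divide by that flask's precut value. I'll also follow repair and H3 recovery in both flasks, since changing either could contribute to a rise.

A rise confined to the treated break, with similar repair and recovery, fits masking by deacetylation. Equal rises at both loci, or shifted repair, point to a broader drug effect. If nothing rises, I'll check cutting, drug activity and antibody specificity.

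I'll book two flasks for Wednesday and base the reassembly claim on total H3.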